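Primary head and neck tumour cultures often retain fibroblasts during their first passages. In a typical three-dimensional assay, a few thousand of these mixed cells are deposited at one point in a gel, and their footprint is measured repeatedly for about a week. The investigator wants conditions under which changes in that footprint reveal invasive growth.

The usual approach is to supplement Matrigel with collagen I, but this also equips fibroblasts to contract the gel, often destroying it in about five days.

To see the consequence, write the measured area approximately as A = G × s², where G is the footprint in an undeformed gel and s is the fraction of its original width that the gel retains locally. A contraction of one fifth in width removes about a third of the area. Since A alone cannot separate G from s, the design must hold s near one.

That requirement selects the matrix, which is Matrigel at 4 mg/mL with nothing added. The stimulus that increases G must then arrive in solution. Collect medium from cancer-associated fibroblasts at 80–90% confluence, centrifuge and filter it, and add it volume for volume to complete Endothelial Cell Growth Medium 2. Spot 5,000 cells in 5 µL and maintain them in this mixture.

The supporting observations are few, so confirm in untreated wells of each isolate that the gel keeps its dimensions until the last measurement.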